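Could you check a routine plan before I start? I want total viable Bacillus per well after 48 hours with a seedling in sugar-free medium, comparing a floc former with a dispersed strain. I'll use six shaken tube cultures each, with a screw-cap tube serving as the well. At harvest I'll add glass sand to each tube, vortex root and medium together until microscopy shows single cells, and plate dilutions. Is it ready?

Comparing clumped and dispersed growth makes me ask whether handling will keep one form better than the other. If it does, the survivors give a skewed picture. In ordinary root assays, thick Bacillus biofilm can slough into the rinse and be poured away, so a strong colonizer is undercounted.

That requires something to be thrown out, and you never rinse or transfer the root. Biofilm that falls off stays in the tube and is dispersed with everything else. Since you want the total, its original position doesn't matter.

Go ahead as written. Vortex for about five minutes, make your microscope check, and plate serial dilutions. Multiply colonies by the dilution factor and the culture volume, divide by the volume plated, and compare mean log CFU across the six cultures of each strain.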